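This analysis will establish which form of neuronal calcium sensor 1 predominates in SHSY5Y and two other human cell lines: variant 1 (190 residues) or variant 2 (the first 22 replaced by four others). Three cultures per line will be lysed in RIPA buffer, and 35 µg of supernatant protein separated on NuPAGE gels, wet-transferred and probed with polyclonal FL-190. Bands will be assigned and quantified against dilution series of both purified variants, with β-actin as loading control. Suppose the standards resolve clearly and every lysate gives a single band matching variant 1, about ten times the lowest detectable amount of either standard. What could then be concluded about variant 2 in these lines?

A missing band is informative only if variant 2 would have been both recovered and detected. The purified standards settle detection, since they show that FL-190 recognises each form and that the gel separates the 190-residue protein from the 172-residue one.

Recovery is not tested by the standards, so we considered whether variant 2 could be left in the RIPA pellet. To reverse the ranking, extraction would have to lose about nine-tenths or more of variant 2 while recovering variant 1. That is implausible for two small proteins sharing 168 residues, in a detergent buffer that readily releases cytosolic and membrane-associated proteins. Variant 2 also lacks the myristoylated N-terminus that anchors variant 1 to membranes, so it should, if anything, be easier to extract. Their similar sizes make selective loss during transfer equally unlikely, and the preparation needs no change.

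The limit on variant 2 therefore comes from assay sensitivity. Variant 1 is present at about ten times the lowest detectable amount, and variant 2 falls below that amount in every culture. Smaller quantities would go unseen, so the result will be reported as an upper bound.

We would conclude that variant 1 predominates in all three lines. Variant 2 is undetected and, if present at all, amounts to less than roughly one-tenth of variant 1 under these culture conditions.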